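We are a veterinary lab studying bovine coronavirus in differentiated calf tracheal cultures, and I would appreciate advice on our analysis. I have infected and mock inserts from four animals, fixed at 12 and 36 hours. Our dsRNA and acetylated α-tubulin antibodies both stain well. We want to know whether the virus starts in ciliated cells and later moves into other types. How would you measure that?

Add a lineage marker, because fading tufts could mimic a change of host cell. In human cultures, rhinovirus C can disperse apical tubulin by 12 hours while sparing FOXJ1. Findings differ between labs even there, and some coronaviruses reduce FOXJ1, so validate it at both your time points.

1. Confirm that a FOXJ1 antibody labels tufted bovine cells, and set cutoffs on each calf's mocks.
2. Co-stain FOXJ1, dsRNA, tubulin and nuclei. Match signals to nuclei in full-depth stacks at steps of 1 µm or finer.
3. Count FOXJ1-positive cells as ciliated regardless of tufts, and grade tubulin independently. Include and flag tufted FOXJ1-negative cells.
4. For each calf and time, divide ciliated infected cells by scorable infected cells, then recalculate from tufts only.

To distinguish injury from immaturity, look for more tuftless FOXJ1-positive cells in the infected population than in neighbors or mocks. If FOXJ1 weakens or many tufted infected cells lack it, double-negative cells cannot establish a switch. Preferential shedding of ciliated cells could also imitate one.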